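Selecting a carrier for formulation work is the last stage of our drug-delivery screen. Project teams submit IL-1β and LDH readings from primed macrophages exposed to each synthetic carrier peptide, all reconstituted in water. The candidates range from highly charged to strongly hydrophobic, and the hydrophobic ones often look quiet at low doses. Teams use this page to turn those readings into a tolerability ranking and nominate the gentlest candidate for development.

Retest hydrophobic candidates from powder dissolved in neat DMSO before ranking them.

1. Titrate 1 mM stocks to 0.1–10 µM, keeping DMSO at 1% throughout. In water, undissolved peptide can make a damaging carrier look gentle, potentially by around tenfold.
2. Check working dilutions at 200× against vehicle. Engulfed microparticles can add NLRP3-driven IL-1β, distorting the ranking in the opposite direction.
3. Rank only preparations free of microparticles, so that you compare peptides fairly.
4. Run the water stocks alongside to verify the effect here, because evidence is narrow and laboratories report conflicting outcomes.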